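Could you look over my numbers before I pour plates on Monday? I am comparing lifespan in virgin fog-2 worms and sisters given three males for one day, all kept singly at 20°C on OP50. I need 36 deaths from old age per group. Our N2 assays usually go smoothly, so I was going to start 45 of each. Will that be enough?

Start about 90 per group, plus extras for failed matings. That is 36 divided by 0.40, because only 40–45% may die of old age. Unlike N2, virgin females can lose over half their number to vulval rupture, although hardly any dry out on the wall. One day with males nearly eliminates rupture but costs about half through internal hatching. Your 45 would yield only around 19 usable deaths. Experience varies between labs, so check these rates in a pilot followed to the last death, recording why each worm is lost.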